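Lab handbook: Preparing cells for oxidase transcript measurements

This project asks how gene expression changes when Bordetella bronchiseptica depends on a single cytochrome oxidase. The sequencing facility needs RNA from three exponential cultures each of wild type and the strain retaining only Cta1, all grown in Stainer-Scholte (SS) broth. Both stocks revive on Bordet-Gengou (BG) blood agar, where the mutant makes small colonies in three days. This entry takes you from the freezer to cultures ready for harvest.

The detail that governs this preparation is that a Cta1-only strain must get from blood agar into a defined liquid. Moved directly, it does not grow. After one passage on SS agar, it grows in the broth at roughly the wild-type rate.

1. Pour SS plates with about 1.5% agar and the supplement used in the broth. These let cells meet the new nutrients before they meet liquid conditions.
2. Revive the mutant on BG for 72 hours at 37°C. Streak wild type a day later so that the plates are ready together, and confirm hemolysis before choosing typical colonies.
3. Restreak both strains once on SS agar at 37°C. This step determines whether you will have mutant cells to harvest. Wild type needs the same treatment because a different culture history could confound the expression comparison. Reserve two to three days, but look daily for pickable colonies.
4. Start three or more SS broth cultures per strain, each from its own SS colony, to provide independent replicates. Shake at 37°C.
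5. Dilute each to an OD600 of 0.1, about 3.5 × 10^8 CFU/mL, so that all begin at equal density.
6. Track OD600 and viable counts, and harvest while both are rising exponentially. Stationary phase arrives at about 12 to 18 hours in air. Count on SS agar, or allow 72 hours if you use BG.

The extra passage rests on a qualitative observation in one mutant background, and its mechanism is unknown. Before adding another mutant to the project, inoculate broth at equal density from both agars, with wild type alongside. Growth only from SS agar implicates the previous medium, whereas failure from both suggests a real defect in this broth. Compare the recovered culture's genome with its parent's, since a suppressor could also alter the transcript profile.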